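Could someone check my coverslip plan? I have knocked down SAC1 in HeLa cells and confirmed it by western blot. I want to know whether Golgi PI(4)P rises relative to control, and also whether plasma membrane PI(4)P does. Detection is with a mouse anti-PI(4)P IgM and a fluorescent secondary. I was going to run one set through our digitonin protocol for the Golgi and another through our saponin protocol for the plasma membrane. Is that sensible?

Yes, run both sets. Splitting samples is needless when the stain is recombinant SNAP-P4C, which labels plasma membrane, Golgi and endosomes together when applied in 0.5% saponin on ice after warm paraformaldehyde/glutaraldehyde fixation. You are detecting with an antibody, however, and antibodies do need compartment-specific preparation. They show the Golgi after digitonin and the plasma membrane after saponin, largely missing the other pool each time.

Process knockdown and control coverslips side by side within each protocol, and include a secondary-only control. Keep acquisition settings constant within each set. Outline the relevant compartment with an independent marker, subtract background from its mean intensity, and compare knockdown with control across independent experiments.

For a specificity check, treat spare coverslips for 30 minutes with 100 nM PI4KIIIβ-IN-10, which should reduce Golgi signal, or 100 nM GSK-A1, which should reduce plasma membrane signal.

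Report the two changes separately. They come from different cells prepared in different ways, so they cannot give a within-cell ratio, but neither of your questions requires one.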